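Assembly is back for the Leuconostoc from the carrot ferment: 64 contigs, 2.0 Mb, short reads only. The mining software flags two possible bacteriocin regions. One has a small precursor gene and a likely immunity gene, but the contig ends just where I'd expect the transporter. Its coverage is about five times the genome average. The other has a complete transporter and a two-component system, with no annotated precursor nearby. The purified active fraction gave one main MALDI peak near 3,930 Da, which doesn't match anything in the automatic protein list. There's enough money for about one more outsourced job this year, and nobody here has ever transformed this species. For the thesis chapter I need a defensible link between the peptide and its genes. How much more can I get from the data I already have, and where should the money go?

Spend the money on LC-MS/MS of the purified peptide. Your precursor probably sits on a plasmid, given the coverage, possibly using the other region's transporter.

1. Recalculate its mass without the leader, usually cleaved after a double glycine. Allow for disulfides (minus 2 Da each) and oxidation (plus 16).
2. Search six-frame translations, since annotation often misses small genes.
3. Inspect the assembly graph in Bandage, try plasmidSPAdes, and check candidate joins by PCR.
4. Request accurate intact mass and fragmentation of reduced, alkylated material, including a digest, searched against those translations.

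Good sequence coverage matching one gene is defensible without transformation, although the transporter assignment remains proposed. Choose long reads instead only if you can get fragmentation on your MALDI instrument for free.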